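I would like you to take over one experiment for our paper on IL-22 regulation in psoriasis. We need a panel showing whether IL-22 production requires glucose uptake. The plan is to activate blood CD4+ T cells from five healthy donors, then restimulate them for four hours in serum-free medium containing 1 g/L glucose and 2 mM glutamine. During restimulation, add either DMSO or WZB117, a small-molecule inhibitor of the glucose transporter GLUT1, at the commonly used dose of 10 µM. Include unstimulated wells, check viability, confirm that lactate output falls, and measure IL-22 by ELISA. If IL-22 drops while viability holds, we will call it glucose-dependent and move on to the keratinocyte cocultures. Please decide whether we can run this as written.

My first question is whether the medium lasts. A million activated cells per milliliter, each using perhaps 0.2 pmol of glucose an hour, would consume about 0.8 mM of the 5.5 mM available. The controls will not starve. Four hours is short for secretion, but previously activated cells respond quickly, and the unstimulated wells will show whether I have a usable signal.

Could the block be too weak? Activated T cells also express GLUT3, and glutamine and stored glycogen might carry them for a few hours. That would make unchanged IL-22 hard to interpret, but lactate would reveal a failed block, and it would not explain a drop.

Could it be too strong, then? As far as I know, the customary 10 µM comes largely from cultures containing serum. Ten percent serum supplies roughly 30 to 40 µM albumin, and WZB117 is a lipophilic aromatic compound that I would expect to bind it. If 90 percent were normally bound, my serum-free cells would see ten times the usual free drug. That fraction is a guess, but it means the familiar dose gives me little assurance of selectivity here.

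Would the planned checks catch an off-target effect? Disturbed signaling, mitochondria or translation could cut cytokine output within an hour, while membranes might exclude a viability dye well beyond four. Lactate would not settle it either, because restimulation itself drives glycolysis, so anything that blunts activation can lower lactate too. I could get exactly the hoped-for pattern without glucose being responsible.

Removing glucose separates these explanations, and serum-free medium makes that easy. If uptake matters, withdrawal should lower IL-22 at least as much as partial transport inhibition does, and the drug should add little. If IL-22 survives withdrawal but falls with the drug, I am probably seeing another activity.

I am fairly confident the written version cannot support the claim. I will split each donor's washed cells into glucose-free medium with or without 1 g/L glucose restored, each with DMSO or WZB117, and call IL-22 glucose-dependent only if withdrawal itself lowers it.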